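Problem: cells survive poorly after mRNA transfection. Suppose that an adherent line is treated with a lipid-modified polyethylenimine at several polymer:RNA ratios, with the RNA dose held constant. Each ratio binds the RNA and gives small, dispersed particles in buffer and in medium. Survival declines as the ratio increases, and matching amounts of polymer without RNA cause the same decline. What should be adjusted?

Reduce the polymer. Adding more helps when a low ratio produces micron-sized aggregates, as happens with C14-PEI in adherent lung cancer cultures, where the leaner mixture is brighter and more toxic despite normal binding and charge. Here the particles are dispersed at every ratio, so that problem is absent. The damage follows the polymer dose, and the carrier alone reproduces it. Step down through the series, checking survival and expression as usual, and use the lowest fully binding ratio that the cells tolerate and that still delivers enough mRNA.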